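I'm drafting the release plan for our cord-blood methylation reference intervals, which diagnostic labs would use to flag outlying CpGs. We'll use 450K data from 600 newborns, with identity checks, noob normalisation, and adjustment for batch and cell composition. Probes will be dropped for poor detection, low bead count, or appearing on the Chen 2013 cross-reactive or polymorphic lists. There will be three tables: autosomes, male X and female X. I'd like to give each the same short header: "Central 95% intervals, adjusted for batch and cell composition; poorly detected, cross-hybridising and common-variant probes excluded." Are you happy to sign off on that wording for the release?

The three tables share samples and processing, but an identical header also promises that the filters did the same job in each. Splitting X by sex deals with the largest biological difference, since female values average an active and an inactive copy. It leaves roughly 300 newborns per X table, so the limits will be less precise, but they are still central 95% intervals. The single male X gives less signal, but detection and bead count are assessed on your own arrays, so those exclusions apply whatever the chromosome.

The common-variant claim rests on something else, an imported list. Dropping listed probes removes variants only where the list's underlying annotation looked for them. X genotypes are often called and distributed separately from autosomal ones because ploidy differs by sex, so an apparently genome-wide resource can cover X poorly or omit it. I cannot tell from your description whether that applies to your file. If it does, the pipeline would run without error and remove thousands of autosomal probes, while leaving the header untrue for two of the three tables.

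The intervals would be sensitive to that gap. A boy carrying a variant that destroys a normally methylated X-linked CpG has no second copy to soften the change. Depending on allele frequency, such carriers would either stretch the interval until it was uninformative or fall outside it and be flagged. A diagnostic lab reading your header would reasonably discount a common variant as the cause.

Before signing off, I would count the polymorphic list's entries by chromosome against the array manifest, which takes minutes. If X probes are flagged at a broadly similar rate to autosomal ones, allowing for somewhat lower diversity on X, release the wording as drafted. If X is absent or nearly so, filter those probes with a variant annotation that covers it, using the same frequency threshold, and regenerate both X tables before giving them that header.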